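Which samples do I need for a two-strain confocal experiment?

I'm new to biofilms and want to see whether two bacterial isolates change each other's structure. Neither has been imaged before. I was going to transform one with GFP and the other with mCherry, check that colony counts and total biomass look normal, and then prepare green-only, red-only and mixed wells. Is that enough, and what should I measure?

Best answer: Make a green and a red version of each isolate, and compare their solo biofilms under the microscope before deciding which two to combine. A construct can push one isolate from a smooth lawn into clumps while having no visible effect on the next. Your red-only well would share that artifact with your mixed well, so nothing would look wrong. Counts and biomass tell you how much grew, and can stay level while its arrangement changes.

Set up six kinds of well, one for each of the four transformants and one for each untransformed parent. Repeat this independently at least three times, taking stacks from five or more spots per well. Stain them all with the same dye in a channel distinct from GFP and mCherry, and use that channel for comparisons. Add fluorescent dextran to see glucan if your organisms make it.

Look at whether each forms a lawn or aggregates, how much surface it covers, how large the aggregates are and how thick it gets. Discard a transformant if it is consistently further from its parent than replicate variation allows. That applies equally to the GFP versions.

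Now choose your pair. Should mCherry disturb only the second isolate, make the first one red and the second green. Should all four behave, mix them both ways round and verify that the pattern stays with the isolate. Don't pool a bad pairing with a good one in the hope that the error cancels. If there is no acceptable pair, switch vector or reporter.

For the actual experiment, seed the chosen strains alone and at 1:1, with equal total cells per well. Quantify each one's height, volume per area and overlap with its partner, viewing cross-sections as well as projections. Its baseline is the same transformant growing by itself.

There is little evidence on how common or large this effect is, and other parts of the construct may be to blame. Your own six-way comparison will show whether mCherry suits your isolates.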